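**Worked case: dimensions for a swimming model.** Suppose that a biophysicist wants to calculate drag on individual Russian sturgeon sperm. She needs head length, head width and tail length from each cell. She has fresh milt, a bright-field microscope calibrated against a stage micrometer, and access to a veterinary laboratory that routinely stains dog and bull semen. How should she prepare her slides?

An incorrect image scale is the first worry in most measuring jobs, but the micrometer has settled it. The open issue is that she must make a transparent object visible without changing it, and the nearest methods were established on other cells. Such methods can trade shape for contrast. When two structures must be seen together, there may be no exposure that suits both.

The natural choice would be to borrow the veterinary laboratory's quick stain and prolong it until tails appear. She would then feed enlarged heads into her model and overestimate their drag, however accurate the microscope.

In Russian sturgeon, Diff-Quik causes this swelling in spite of fixation, and plain eosin behaves similarly. The cause has not been identified. Very short staining leaves tails barely discernible, and no tested duration provides an unswollen head together with a clear tail. She should choose Spermac, which reveals both and, on the limited evidence available, gives dimensions near electron microscopy values.

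She should immerse each smear in the kit's fixative for 5 minutes and dry it at 37 °C for 15 minutes. Solutions A, B and C follow, for 1 minute each, with a tap-water wash after each. Once air-dried, the slides can be photographed at 1000×. Before measuring about 30 cells per male, she should confirm that heads are roughly 8 µm long with the acrosome and 1.3 µm wide, and that tails reach about 54 µm with the midpiece.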